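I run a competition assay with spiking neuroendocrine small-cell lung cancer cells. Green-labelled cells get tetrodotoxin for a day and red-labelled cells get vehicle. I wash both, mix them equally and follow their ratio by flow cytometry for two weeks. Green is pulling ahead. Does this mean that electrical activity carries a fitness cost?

You can't conclude that, because your green cells competed unblocked. Silenced cells can compensate and become overactive once released, so you may have stimulated them. Grow the populations separately with vehicle, tetrodotoxin throughout, or tetrodotoxin followed by washout, and compare absolute counts and colony formation. Include non-excitable cells as a specificity control. The continuously blocked arm tells you whether growth needs firing. Rebound is a likely but unproven explanation, so check whether phospho-CREB, an activity marker, climbs above baseline at several times after the wash.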